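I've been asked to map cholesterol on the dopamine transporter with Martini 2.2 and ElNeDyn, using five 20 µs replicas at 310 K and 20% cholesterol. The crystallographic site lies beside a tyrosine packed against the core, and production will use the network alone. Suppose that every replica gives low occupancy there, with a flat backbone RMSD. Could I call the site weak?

My springs and my quality check cover the same part of the model, while my measurement depends on another. Whatever is neither held nor watched can drift, and repeats of one model can all drift alike.

Here the unattended part is the side chains. That tyrosine can swing into the membrane and considerably change cholesterol binding with the backbone looking fine. If it obstructs the groove, I'd be dismissing a real site.

So I couldn't say yet. I'll map the atomistic structure to beads and track the distance from each bulky groove residue's tip to a core backbone bead. If one stays out in the lipid, though experimental structures and atomistic runs keep it inward, I'll restrain that distance, restart from the correct orientation, and leave the restraint on throughout production. I'll report occupancy both ways, and call the site weak only if it stays low with the groove intact.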